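Different molecules that move at the same speed are easily taken for one, and I'd like you to have two examples in mind.

Attach green fluorescent protein to the enzyme SOD1, and you might expect it to separate from a mouse cell's own SOD1. On native gels, charge and shape also count, and the two run close enough for the host's activity to be credited to the fusion.

Guanine-rich DNA misleads in a related way. A single strand, folded with particular loops, can trail among multistranded forms, and anyone judging by position alone will count it as one of them.

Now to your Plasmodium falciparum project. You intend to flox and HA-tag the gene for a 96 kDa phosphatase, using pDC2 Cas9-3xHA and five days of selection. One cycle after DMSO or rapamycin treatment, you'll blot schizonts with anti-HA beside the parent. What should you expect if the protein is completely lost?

You too will be reading one position, which empties only when all its occupants leave. Your phosphatase corresponds to the fusion, and a Cas9 product may supply the extra signal. If they are equally bright and unresolved, a perfect knockout will look half successful.

Tagged Cas9 can survive in recovered parasites, showing near 168 kDa and, presumably as a fragment, near 95 kDa. Untransfected cells reveal mouse SOD1, but your parent has no Cas9 to reveal. Please add a stage-matched line with that Cas9 as its only HA protein, and check for its 168 kDa band. Confirm excision by PCR and run the gel long. Quantify the band that vanishes with rapamycin and is absent from both controls, excluding any unchanged band shared with the Cas9 lane.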